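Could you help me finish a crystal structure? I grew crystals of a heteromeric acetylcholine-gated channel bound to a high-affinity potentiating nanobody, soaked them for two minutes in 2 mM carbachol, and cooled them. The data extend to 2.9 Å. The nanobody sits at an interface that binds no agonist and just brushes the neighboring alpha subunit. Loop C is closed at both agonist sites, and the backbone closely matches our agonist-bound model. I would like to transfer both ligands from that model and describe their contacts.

A soaked crystal shows what could enter a complex that had already formed. Yours formed with a potentiator and no agonist, so the nanobody may have tilted the alpha subunit it brushes and sealed that pocket from afar. Predict that this site is closed but empty and the other is filled. Matching backbones cannot distinguish these states, so do not transfer the ligands.

1. Make the reverse preparation, which matters most. Incubate receptor with 2 mM carbachol, add nanobody, and crystallize with carbachol present. Record all times. This is your best route to full occupancy.

2. List every subunit the nanobody contacts, including the smallest patches, and follow each to the pocket covered by its loop C.

3. Refine your present data without ligands or noncrystallographic symmetry restraints between the sites. Choose a difference-map contour that shows carbachol strongly at the uncontacted site, then view the contacted site at that level. Check that nearby side chains are equally clear.

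4. Measure subunit tilt and loop C closure against agonist-bound and antagonist-bound references, ideally obtained with a silent binder. Report these separately from occupancy.

5. Compare the preparations. A closed pocket that is vacant only when nanobody came first supports kinetic exclusion. Vacancy in both calls for examining competition, negative cooperativity or local disorder. Crystal packing can also hinder soaking, so inspect lattice contacts and confirm any order effect in solution.

6. Measure nanobody affinity with and without carbachol, and record current decay on agonist washout. Tighter binding shows positive coupling but does not prove that your crystal's sites filled. Slower decay would suggest retained agonist, while unchanged decay would not rule out blocked entry.

Treat this as a prediction, since the structural evidence is sparse and lacks measured entry rates. If density is missing, report no detectable carbachol, because low occupancy remains possible.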